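A dish of reprogrammed rat fat stromal cells that stains for O4 is easily misread as a dish of oligodendrocytes, the cells that insulate brain axons. Yet one factor, Sox10, switches on this marker without completing the conversion, so O4 counts exaggerate success.

Similarly, the mouse line Aldh1l1-CreERT2 is known for deleting genes in astrocytes, which support brain neurons. It also acts in the Schwann cells of tongue nerves, so effects arising there may be assigned to the wrong cells. Both tools earned their reputations without being tried on every population they would meet.

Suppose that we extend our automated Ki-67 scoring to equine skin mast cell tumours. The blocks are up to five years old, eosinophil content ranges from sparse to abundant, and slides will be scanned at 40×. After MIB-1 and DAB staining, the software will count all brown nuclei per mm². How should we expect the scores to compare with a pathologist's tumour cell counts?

Here, too, one signal is trusted to identify cells in unfamiliar tissue, with eosinophils as the possible extra population. In canine mast cell tumours, granulocytes often stain weakly and inflate automated counts. Suspect the same in horses, with eosinophil-rich cases looking falsely proliferative, although this needs checking. Because the canine staining is nonspecific and faint, intensity offers a way to separate the cells, which appears to help without guaranteeing tumour identity.

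1. Inspect overlays in eosinophil-rich areas. If granulocytes are unstained, intensity grading offers less.
2. If they stain, measure DAB at each nuclear centre. Try a strong class below 70, where 0 is darkest and 255 is lightest.
3. Adjust that limit to exclude granulocytes while retaining clearly labelled tumour nuclei.
4. Report strong nuclei per mm², keep the other class counts, and compare with manual counts.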